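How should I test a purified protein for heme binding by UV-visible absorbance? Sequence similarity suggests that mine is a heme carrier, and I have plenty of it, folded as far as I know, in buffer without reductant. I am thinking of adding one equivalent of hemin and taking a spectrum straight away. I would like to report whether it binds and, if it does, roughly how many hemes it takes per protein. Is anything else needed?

Allow a full day, because an immediate spectrum can't rule binding out. The Shewanella oneidensis protein HtpA binds heme, yet without reductant its peak near 412 nm takes more than four hours to appear. Adding 5 mM dithiothreitol (DTT) makes that peak earlier and stronger. Your protein may or may not share this behavior, and the following will tell you.

1. Dilute the protein to 10 µM in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl.
2. Set up one reaction with 5 mM fresh DTT and one without. Add 10 µM hemin, freshly dissolved in DMSO, to each.
3. Start hemin-only and protein-only controls for both conditions at the same time.
4. Keep everything at 20 °C in the dark. Scan from 300 to 600 nm immediately, at 30 minutes and every hour for six hours. That is a practical window, so keep going if a peak is still rising.
5. Correct each spectrum for buffer, then calculate mixture minus hemin-only minus protein-only at each time. Disregard any peak that hemin produces by itself.

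If the peak is prompt and stable in both conditions, use quick scans from then on. If it is late or needs DTT, take the clearer condition, wait for the plateau, and confirm that an identically treated nonbinding protein gives no peak.

For the ratio, titrate 0–30 µM hemin against 10 µM protein with 5 mM DTT. Let the signal settle and subtract a hemin-only control at every concentration. Saturation near 10 µM suggests one heme per protein, although weak binding can require more hemin.

If both reactions stay flat, verify that the protein is folded. The first alternative reductant to try is sodium dithionite, without oxygen and with matched controls. If that also gives nothing, report that no binding was detected under the conditions you tested.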